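Dear Tomas,

A delivery vector's job is to carry a gene into cells. One coat, BaEV, can use either of two receptors, but doses measured on ordinary human cells mostly reflect the better one. Cells with only the other admit hardly any vector. A measured efficiency, in other words, belongs partly to whatever it was measured on.

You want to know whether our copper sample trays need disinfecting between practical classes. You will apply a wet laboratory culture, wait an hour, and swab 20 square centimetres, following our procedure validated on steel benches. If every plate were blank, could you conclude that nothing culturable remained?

Reading a blank requires a known sensitivity, and yours is imported. Imported figures flatter any case that lacks what made the original work. Your benches correspond to the ordinary cells, and the missing advantage is probably bacteria sturdy enough to endure collection. You could therefore clear a tray that still carries survivors.

Swabs and contact films almost agree on steel, but on copper the films commonly grow 100–1,000 times more colonies, probably because damaged cells revive on gel and perish in swabbing and elution. A blank swab can accompany hundreds of contact colonies. Press hydrated Petrifilm onto an equal, unswabbed area at the same hour, repeat both methods on steel, and report blanks only as below that method's detection limit.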